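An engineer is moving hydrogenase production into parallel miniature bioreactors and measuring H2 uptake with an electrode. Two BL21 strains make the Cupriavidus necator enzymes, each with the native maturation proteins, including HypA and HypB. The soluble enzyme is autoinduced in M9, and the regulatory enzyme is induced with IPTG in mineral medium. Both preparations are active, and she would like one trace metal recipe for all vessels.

**Why might one recipe fall short?**
Nickel optima differ for unknown reasons. The soluble system needs only 1 µM and may lose activity at 25–100 µM, while the regulatory system can improve up to 100 µM, even with a permease.

**What should she run?**
She should grow each strain in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, recording growth and H2 uptake per milligram.

**How should she choose?**
Findings vary between labs, so her own curves decide. Each strain gets the lowest dose giving maximal activity.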